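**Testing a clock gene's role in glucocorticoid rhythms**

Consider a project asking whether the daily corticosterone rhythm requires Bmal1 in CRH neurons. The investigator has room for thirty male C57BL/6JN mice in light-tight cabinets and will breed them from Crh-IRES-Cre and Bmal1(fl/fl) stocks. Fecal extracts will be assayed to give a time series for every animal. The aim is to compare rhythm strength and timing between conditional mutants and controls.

The customary single Cre copy can be insufficient. In floxed males it leaves BMAL1 in paraventricular CRH neurons, so normal rhythms cannot show that the gene is dispensable. Two copies remove the protein, roughly halve corticosterone amplitude in darkness and scatter the daily peaks. Because results differ between laboratories, deletion must be checked before the colony is expanded.

Genotype both Crh alleles, and select floxed mice with zero, one and two copies. Give colchicine into the lateral ventricles (1 µl per side at 1 µg/µl) to reveal CRH cell bodies. Perfuse 24 hours later, all at subjective midday, since BMAL1 cycles. Co-stain and count CRH neurons retaining BMAL1, confirming that it persists in neighboring cells and the suprachiasmatic nucleus.

Habituate separate animals for at least a week in a light cycle. After 24 hours of darkness, collect feces every four hours for three days, and analyze each mouse individually.

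Use heterozygotes if they delete well. If only homozygotes do, use them with homozygous Cre-only controls, whose apparent normality rests on little evidence. Change strategy if those controls are abnormal or neither genotype deletes.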